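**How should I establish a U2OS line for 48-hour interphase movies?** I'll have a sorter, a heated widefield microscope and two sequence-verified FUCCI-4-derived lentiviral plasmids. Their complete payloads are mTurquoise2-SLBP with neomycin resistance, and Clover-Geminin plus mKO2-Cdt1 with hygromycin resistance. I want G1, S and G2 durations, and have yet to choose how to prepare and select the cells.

**Best answer.** You'll be timing living cells through permanently expressed probes, and a probe that occupies essential machinery can change its speed. With FUCCI-4, that concern attaches to the chromatin marker H1-Maroon1, whose stable expression can slow U2OS growth and inflate your timings.

Neither of your plasmids encodes it. You have the three-reporter design, which resolves G1, S and G2 in U2OS over movies longer than yours.

Package the plasmids separately, just as they are, and transduce with both. Select for four to seven days, starting around 200 µg/mL G418 and 150 µg/mL hygromycin, guided by kill curves. Sort the cycling population as usual, passing over the often quiescent or senescent cells brightest for both Cdt1 and SLBP. After the routine growth check and pilot, start filming.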